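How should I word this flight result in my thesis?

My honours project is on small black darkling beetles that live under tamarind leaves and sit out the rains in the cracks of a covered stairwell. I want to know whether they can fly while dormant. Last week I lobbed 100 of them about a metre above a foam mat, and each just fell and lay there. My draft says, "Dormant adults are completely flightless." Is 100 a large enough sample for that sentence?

No sample size would justify it with that test. Dormant darkling beetles can have full use of their wings and still do nothing when lobbed. For now, write "None flew when tossed."

Then give them something they want to escape. Beetles that hide from rain may flee wetness even during dormancy. Make an island from an earthen tile in a plastic tray, with water covering half the tile and the exposed part wet. Keep it away from the edges so that leaving requires flying. Set roughly 20 randomly gathered beetles on it and watch.

Nobody has established how long to wait, so do a practice run and fix a limit well past the last takeoff. Report how many flew out of how many you tested, noting swimmers separately. Do this monthly under matching conditions until after dormancy ends.

Even one flight disproves "completely flightless". Staying put proves much less, because the method is only lightly tested and may miss fliers. If all stay, check your island with active beetles and try a different escape stimulus.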